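Watch a bead on a rotary molecular motor trace a blob, and you might say that nothing is turning. Often it is. Keep only the beads that draw clean circles, and you discard many working motors, and can end up favouring slow ones.

Maize geneticists meet something similar when they insist that a fertility-restoring mutation appear in every fertile descendant. One plant rescued by a fresh mutation elsewhere eliminates the correct gene. In each case, demanding perfect evidence removes true candidates unexamined.

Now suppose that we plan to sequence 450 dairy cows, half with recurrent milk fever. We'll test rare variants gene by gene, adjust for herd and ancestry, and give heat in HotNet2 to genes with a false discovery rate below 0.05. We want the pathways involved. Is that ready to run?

Look at the entry requirement. Significance is our clean circle, our flawless pedigree, and in so few cows many causal genes probably won't achieve it. HotNet2 sifts the genes you heat and hardly rescues others. We risk reporting a fragment of the pathway, or having too few genes to run at all.

So change the input. Assign −log p to network genes with q < 0.5, and zero elsewhere. If fewer than 20 qualify, use the top 20 regardless. Don't stretch to 50 or 100, where over half the reported genes can be wrong. Those numbers come from human exome simulations, so plant known causal genes in simulated cattle data and check that this list recovers more of them.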